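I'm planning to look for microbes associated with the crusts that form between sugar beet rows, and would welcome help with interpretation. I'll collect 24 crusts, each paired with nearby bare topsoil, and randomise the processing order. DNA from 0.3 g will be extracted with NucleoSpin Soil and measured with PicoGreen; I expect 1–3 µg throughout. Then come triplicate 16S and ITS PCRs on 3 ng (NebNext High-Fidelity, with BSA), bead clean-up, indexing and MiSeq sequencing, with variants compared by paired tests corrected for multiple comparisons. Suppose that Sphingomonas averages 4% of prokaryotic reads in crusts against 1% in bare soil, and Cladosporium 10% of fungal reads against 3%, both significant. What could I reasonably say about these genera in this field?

Reagent contamination deserves a thought, because Sphingomonas and Cladosporium both turn up in extraction blanks as well as in soil. The quantities, however, argue against it. Kit background is roughly picograms, whereas 1% of a 1–3 µg extract is 10–30 ng. Each PCR then receives 3 ng, roughly hundreds of thousands of bacterial genomes and probably thousands of fungal ITS copies or more, against perhaps tens to hundreds of stray copies. With similar yields, equal template and randomised processing, contamination also has no plausible way to favour crusts three- to fourfold.

A more relevant limit is that reads measure shares. A genus can gain share because others decline, and marker copy numbers differ between taxa. Copy number and primer biases should largely cancel when the same genus is compared across habitats, and any extra cyanobacterial reads in crusts would dilute Sphingomonas. These effects leave the enrichment credible, although they prevent converting it directly into cell numbers. DNA also records spores and dead cells, which matters for a readily airborne fungus such as Cladosporium.

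It would be reasonable to call both genera crust-associated in this field at the time of sampling, with Sphingomonas about fourfold and Cladosporium about threefold higher in relative abundance than in paired bare topsoil. That fits their known tolerance of exposed, periodically dry surfaces. Claims about numbers per gram would need qPCR or a spike-in, and activity or a role in building the crust would need separate evidence.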